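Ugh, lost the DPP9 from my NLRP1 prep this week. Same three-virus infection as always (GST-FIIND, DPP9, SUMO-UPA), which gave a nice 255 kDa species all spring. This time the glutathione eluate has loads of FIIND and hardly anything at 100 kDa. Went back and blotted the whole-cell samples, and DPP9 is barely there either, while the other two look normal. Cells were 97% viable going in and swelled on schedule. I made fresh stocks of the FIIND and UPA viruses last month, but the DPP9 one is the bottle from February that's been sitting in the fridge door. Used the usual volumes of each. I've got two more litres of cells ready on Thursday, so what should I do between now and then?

The February DPP9 virus has most likely lost titre. Months of light and temperature swings in the fridge door can do that, and your two fresh stocks may now be outcompeting it. They would also make the cells swell normally, and the whole-cell blot puts the problem upstream of purification.

1. Start a fresh DPP9 stock today, preferably from frozen or early-passage virus. Infect 50 to 100 ml of Sf9 cells at 1 to 1.5 million/ml with about 0.1% by volume, and harvest after 3 to 4 days. If you only have the February bottle, amplify from that at about 1%.
2. Transfect verified DPP9 bacmid in parallel. It needs 7 to 10 days including amplification, but covers you if the old virus has lost its insert.
3. Test the February stock alone in small cultures at 1, 3 and 10 times your usual ratio, alongside uninfected cells and the same series with the other two viruses added. Blot at 48 to 60 hours, using a spring sample as the positive control if you have one.
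4. Check the single infections for growth arrest and swelling. If these and DPP9 appear only at higher doses, it's low titre. Good infection with little DPP9 suggests insert loss or defective virus, so go back to the bacmid. Good expression alone but not in the mixture means competition, so cut back the other two viruses.

On Thursday, infect only if a small triple infection has given convincing DPP9, and scale up that ratio. The old stock is fine for this if it works at less than about 5% of the culture volume. Otherwise, split the cells to keep them in log phase and wait until you've tested the new stock, since a few days' delay costs less than another failed prep.

Keep the replacement dark at the back of the fridge with 2% FBS, freeze some aliquots or infected cells, and recheck the ratio whenever you replace any one virus.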